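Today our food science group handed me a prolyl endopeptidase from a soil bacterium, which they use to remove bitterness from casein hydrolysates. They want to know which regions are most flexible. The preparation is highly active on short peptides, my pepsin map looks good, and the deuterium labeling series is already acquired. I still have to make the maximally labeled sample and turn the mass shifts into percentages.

My habit is three hours in 6 M deuterated guanidine, but that assumes the enzyme dies instantly. Any lingering activity could chop up molecules that have already unfolded, despite the normal size limit on substrates. Peptides containing proline, and perhaps alanine, would then have no back-exchange correction.

So I'll split the stock. One portion gets a tight-binding covalent inhibitor while still folded, initially at 13-fold molar excess for 30 minutes at 25 °C, and I'll assay it to verify the block. The second gets only vehicle, because the adduct may hide the catalytic peptide at its normal mass. Both then get my usual incubation at 25 °C, with reductant and the same deuterium fraction as the series.

Percent uptake is 100 times the sample's mass gain over the control's. Vulnerable peptides take their denominator from the blocked portion, and the catalytic peptide takes its own from the vehicle portion if it survives.

Support for this is thin, so I'll look for peptides that fade relative to my map and return with inhibitor.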